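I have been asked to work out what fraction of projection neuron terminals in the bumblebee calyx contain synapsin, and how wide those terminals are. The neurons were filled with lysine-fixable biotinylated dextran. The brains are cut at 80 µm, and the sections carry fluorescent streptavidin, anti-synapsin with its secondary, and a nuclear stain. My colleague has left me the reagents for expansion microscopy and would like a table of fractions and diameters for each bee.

Tissue digested overnight with proteinase K can still bind antibodies. Some epitopes may survive, and fresh secondary may recognize anchored pieces of the first primary. I need that, because gelation and digestion remove fluorescence, and swelling by 3.3 dilutes what remains about 36-fold. If I expand straight away, I could score faint terminals as lacking synapsin. I will reserve at least four extra days to stain again.

First I will set aside an unexpanded section from each brain. The others get 0.1 mg/ml Acryloyl-X overnight, 2–2.5 hours of polymerization at 37 °C, and 8 U/ml proteinase K overnight at room temperature.

Then comes the part that matters most. After washing out the enzyme with PBS, I will repeat anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. I will wash, then give secondary at 1:250 in PBS with 1% goat serum for another two days at 4 °C. Only after washing again will I expand, through six 15-minute water changes.

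For diameters I need each specimen's expansion factor, E. I will divide the mean expanded nuclear diameter by the mean unexpanded diameter, using ten nuclei of one cell type per section, then divide terminal widths by E. To check distortion, I will align before and after images of one nucleus with a similarity transform and map the residual with a B-spline. I will score terminals only at depths the antibody reached.

The evidence for the benefit is only qualitative, so my first brain will supply once-stained, fully restained, secondary-only restained and never-primary gels. I will compare background-subtracted mean intensities, multiplied by E³, at matched settings and depths. A gain over secondary alone would suggest that fresh primary contributes. If one round suffices, or the second adds only background, I can skip it.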